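**Recovery and ranking**

Two layers form when a tissue extract is shaken with hexane and slightly wet methanol. The upper one is discarded to remove fat, but it also takes some ceramides, which are lipids the analyst may want. Phospholipids remain below, so the apparent composition shifts.

Centrifugation can similarly alter comparisons of brain extracts. Mice with loose amyloid plaques can yield the most aggregates after a moderate spin and the fewest after a very fast one, probably because plaque fragments then sediment. Both procedures retain things according to a property that varies among the things compared.

**Worked case**

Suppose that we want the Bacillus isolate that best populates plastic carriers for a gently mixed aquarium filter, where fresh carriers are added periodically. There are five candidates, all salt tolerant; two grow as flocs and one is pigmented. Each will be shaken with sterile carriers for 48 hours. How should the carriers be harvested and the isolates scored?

Harvesting means separating attached growth from liquid, and any such division can shortchange a fragile form of the target. Rinse liquid corresponds to the upper layer or pellet, and weakly held biofilm to the ceramides or fragments. A good floc former might thus be scored as poor. This happens on roots; on plastic it needs checking.

Because thick biofilm can shear away, do not make clump-free carriers the endpoint. Give each two slow dips, and photograph extras before and after to see whether biomass leaves. Disperse and plate the bacteria from at least six carriers per isolate. Transfer six more into fresh medium, each beside a marked sterile carrier, and count that carrier after 48 hours. Where losses are conspicuous and rankings disagree, treat the direct counts as lower bounds and prefer the isolate that spreads best.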